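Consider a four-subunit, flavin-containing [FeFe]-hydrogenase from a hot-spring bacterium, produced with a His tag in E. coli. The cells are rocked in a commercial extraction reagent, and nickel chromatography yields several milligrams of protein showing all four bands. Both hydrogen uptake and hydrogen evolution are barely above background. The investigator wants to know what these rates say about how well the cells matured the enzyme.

A measured rate comes only from working molecules, whereas measured protein includes dead ones. Approximately, therefore:

Specific activity = intrinsic activity × purity × fraction matured × fraction surviving handling.

Nickel binds the tag regardless of activity, so good recovery cannot separate the last two factors. Detergent extraction can cut survival to a few percent or less, which looks just like failed maturation.

Splitting one pellet holds intrinsic activity and maturation constant. At equal purity, the ratio of specific activities then equals the ratio of survival.

Extract half as before. Sonicate the remainder below 10 °C in nickel-loading buffer containing 1 mM dithiothreitol and 2 mM flavin mononucleotide. Nitrogen-saturated buffers and argon flushing can suffice against oxygen. Purify both, and compare hydrogen-dependent benzyl viologen reduction per milligram at 578 nm and 37 °C.

A large gain implicates handling, although it cannot distinguish detergent damage, oxidation and cofactor loss. Hence sonication and its buffer should be adopted together. Support is limited to one complex, so your own ratio decides. Test fresh dithionite by the same logic, after checking resin compatibility.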